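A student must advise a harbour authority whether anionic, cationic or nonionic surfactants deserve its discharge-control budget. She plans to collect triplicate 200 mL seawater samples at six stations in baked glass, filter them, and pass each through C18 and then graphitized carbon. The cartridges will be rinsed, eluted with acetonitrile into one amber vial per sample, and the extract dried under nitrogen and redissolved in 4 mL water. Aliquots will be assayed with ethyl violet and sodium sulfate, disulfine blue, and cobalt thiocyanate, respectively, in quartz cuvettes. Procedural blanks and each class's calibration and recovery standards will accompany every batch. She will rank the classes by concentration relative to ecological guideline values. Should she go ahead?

Suppose I track a cationic surfactant molecule from the harbour to the cuvette. In seawater it is dilute and surrounded by inorganic ions. It may stick to particles, the filter or the bottle, and it may elute reluctantly in plain acetonitrile. Those losses are real possibilities, but her recovery standards should expose them if carried through the whole procedure. Filtering restricts her conclusions to dissolved material, which is reasonable for comparison with water guidelines.

Sea salt could disturb the dye extractions, but rinsing the cartridges should remove most of it. Baked glass and procedural blanks address detergent contamination, and these surfactants should mostly survive drying under nitrogen.

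What troubles me is the shared vial. My molecule arrives there with all the recovered anionic surfactant, and ends up in water at up to fifty times its original concentration. Oppositely charged surfactants form tight, hydrophobic ion pairs, which may precipitate or coat the glass. Both ionic assays depend on the surfactant pairing with a dye, so the other surfactant competes directly with the reagent. Anionics are usually more abundant, so the cationic signal could nearly vanish while the anionic reading falls only modestly. Ionic surfactants can also disturb the cobalt thiocyanate response.

Her controls would probably miss this, because each class tested alone has no opposing partner and could recover well. Since cationics often have low guideline values, masking even a small concentration could reverse the ranking.

I would not go ahead unchanged. She should separate the classes by ion exchange in an alcoholic solvent before transferring them to water, and assay each fraction separately. She should also verify that procedure with mixed spikes in harbour water, including a realistic anionic excess. I am fairly sure the present plan risks understating cationics, although only the corrected measurements can show whether they deserve the budget.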